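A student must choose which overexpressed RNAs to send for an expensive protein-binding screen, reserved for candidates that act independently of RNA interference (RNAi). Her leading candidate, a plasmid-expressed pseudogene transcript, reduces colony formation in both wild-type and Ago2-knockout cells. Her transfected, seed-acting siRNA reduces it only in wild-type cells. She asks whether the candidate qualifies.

**1. Why is the usual approach, trusting the siRNA control, flawed?**

Ago2 loss can disable transfected siRNAs while expressed shRNAs keep repressing through their seeds.

**2. What should she add?**

She should express two seed-acting shRNAs and a scrambled control in both genotypes, matching the candidate's vector, selection and timing, and confirm expression. Labs report mixed results, so she must check her own cells.

**3. Which result supports screening?**

The knockout must abolish the shRNAs' effects relative to scrambled while the candidate stays active. Otherwise, RNAi remains possible.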